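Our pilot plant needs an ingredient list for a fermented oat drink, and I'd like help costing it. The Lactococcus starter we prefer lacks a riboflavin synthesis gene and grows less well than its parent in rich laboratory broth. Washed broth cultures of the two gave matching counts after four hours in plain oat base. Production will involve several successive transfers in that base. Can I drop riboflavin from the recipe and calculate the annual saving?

That saving depends on the oats sustaining your starter, which four hours cannot establish. Cells bring flavin cofactors from broth and keep using them after washing. Even a strain that struggles in broth might have enough for a few divisions in oats, then stall during later transfers.

Keep riboflavin in the budget until you have tested depleted cells. In defined medium, confirm the requirement and identify a dose that holds down the starter's yield without harming viability. Grow starter and parent with this dose and with abundant riboflavin. Move each into plain and supplemented oat base, trying several supplement levels. Calculate log2(final count/initial count) for each transfer, and continue until the summed doublings cover your production schedule.

If the depleted starter matches its parent throughout in plain base, you have grounds to remove the ingredient. If it falls behind and riboflavin corrects this, cost the lowest dose that reliably restores growth. If supplementation doesn't help, check for starvation damage before deciding. Evidence for hidden reserves comes from another bacterium and cofactor, so base the purchase on this test.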